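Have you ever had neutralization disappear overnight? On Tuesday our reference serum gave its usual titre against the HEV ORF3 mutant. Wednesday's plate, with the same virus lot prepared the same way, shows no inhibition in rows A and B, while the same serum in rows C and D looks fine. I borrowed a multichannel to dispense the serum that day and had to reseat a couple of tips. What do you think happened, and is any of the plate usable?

My best bet is that rows A and B got little or no serum because those tips weren't sealing. The same serum worked in C and D, which argues strongly against a change in either the serum or the virus.

1. A poor seal or faulty channels would fit best, especially if the reseated tips served A and B. Using the same pipette and tips, draw up dyed water, hold it for 20 seconds, and look for drips or uneven levels. Then weigh a few dispenses from the suspect channels, expecting 50 mg for 50 µL. A pass won't exclude loose tips on Wednesday.
2. Serum may have been missed at the start of the dilution series, or the end tips may have drawn air from a shallow reservoir. Check leftover volumes if you still have the dilution plate, and load the first wells with a single-channel pipette next time.
3. An edge effect or cell problem is less likely, since it would rarely erase inhibition across two whole rows. Inspect the monolayers and staining, and fill the outer wells with PBS in future if you see drying.

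Counts in A and B that sit at the virus-only level throughout suggest missing serum, while some inhibition at the highest concentration suggests short delivery.

Exclude A and B and record why. Rows C and D are usable if the virus-only and cell-only controls pass and the reference titre is within your accepted range, commonly twofold of its usual value. Other rows are provisionally usable if their replicates agree, but repeat anything dispensed through the suspect channels, particularly apparent negatives. If your protocol requires all reference replicates to pass, repeat the plate before reporting titres.

For the repeat, use a checked pipette with matching tips, pre-wet them, and replace any loose ones. Run the reference in both A/B and C/D again. If A and B still fail, check the washer or aspirator channels serving those rows.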